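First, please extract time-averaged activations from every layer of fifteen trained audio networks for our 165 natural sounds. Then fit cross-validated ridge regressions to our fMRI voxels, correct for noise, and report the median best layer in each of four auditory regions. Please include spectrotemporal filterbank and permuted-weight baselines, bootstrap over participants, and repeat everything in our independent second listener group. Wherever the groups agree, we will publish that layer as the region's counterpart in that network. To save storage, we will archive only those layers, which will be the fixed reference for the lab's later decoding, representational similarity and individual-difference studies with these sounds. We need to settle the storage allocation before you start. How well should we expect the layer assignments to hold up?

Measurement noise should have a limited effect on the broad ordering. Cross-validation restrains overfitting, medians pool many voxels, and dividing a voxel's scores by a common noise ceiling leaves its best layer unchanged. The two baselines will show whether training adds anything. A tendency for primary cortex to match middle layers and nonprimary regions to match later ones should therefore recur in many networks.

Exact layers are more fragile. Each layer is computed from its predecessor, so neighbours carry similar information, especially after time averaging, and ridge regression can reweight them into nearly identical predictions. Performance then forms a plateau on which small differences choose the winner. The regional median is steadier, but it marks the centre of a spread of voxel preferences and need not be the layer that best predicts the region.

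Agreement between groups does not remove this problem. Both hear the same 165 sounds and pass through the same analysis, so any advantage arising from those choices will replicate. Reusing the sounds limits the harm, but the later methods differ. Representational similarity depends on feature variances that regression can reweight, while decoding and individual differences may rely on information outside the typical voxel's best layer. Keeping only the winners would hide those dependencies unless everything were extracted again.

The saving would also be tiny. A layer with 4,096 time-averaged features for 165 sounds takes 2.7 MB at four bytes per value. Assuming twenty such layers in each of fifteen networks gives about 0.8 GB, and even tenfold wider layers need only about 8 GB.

Keeping everything protects the later studies, but the word counterpart still needs testing. Changing listeners perturbs a median that pools many voxels, whereas changing the metric alters what counts as a match. Features that regression ignores can penalise a layer in representational similarity, so its winner need not even lie on the regression plateau. Bootstrap intervals cannot measure that displacement.

Only experimental comparison of the two methods, rather than argument, tells us which effect is larger. Assignments are typically very stable between listener groups and substantially different between metrics, although the evidence covers a limited range of sounds. Scoring the same activations both ways would reveal whether that applies here.

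Reserve about 20 GB for all layers and compute both regression and representational similarity assignments in each group before publishing. Present them side by side, labelled by method, and restrict the main claim to what they share. The ordering of primary before non-primary cortex will probably survive, but I would expect many exact layers to change despite excellent replication.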